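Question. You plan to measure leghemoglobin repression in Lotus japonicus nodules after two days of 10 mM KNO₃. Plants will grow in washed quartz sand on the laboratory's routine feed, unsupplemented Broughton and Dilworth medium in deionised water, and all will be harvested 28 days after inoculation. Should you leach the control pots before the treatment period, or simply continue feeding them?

Model answer. Nodule age affects these transcripts, but the common harvest day takes care of that. Leaching appeals because the controls receive a nutrient solution, and the treatment is itself a nutrient. Whenever a background supplies the factor being tested, controls respond too, and the measured effect shrinks. A feed with 0.5 mM nitrate can do this: it permits nodulation, yet lowers leghemoglobin transcripts by a third or more in two days.

That requires a source of nitrate, however. Unsupplemented Broughton and Dilworth medium is nitrogen-free, and neither washed quartz nor deionised water supplies a meaningful amount. Leaching would have nothing to remove. Continue the routine feed, include the usual matching KCl group, and report each gene against the untreated plants.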